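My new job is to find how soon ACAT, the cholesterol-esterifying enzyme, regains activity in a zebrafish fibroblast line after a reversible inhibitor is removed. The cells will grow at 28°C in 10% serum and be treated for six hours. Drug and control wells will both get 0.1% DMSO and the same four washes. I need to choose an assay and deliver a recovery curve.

The obvious worry is that solvent and repeated washing disturb lipid metabolism, but the controls get both, so that's covered.

What they don't share is six hours with a pathway stopped. If I use living cells to turn a probe into product, I'm trusting that this history leaves the ease of conversion unchanged. If conversion gets easier, I'll overestimate whatever I'm counting. Anti-androgens can make prostate cancer cultures look more populous in this way, apparently because each cell turns over more viability dye.

My probe would be labelled oleate, and its conversion depends on the cholesterol within ACAT's reach. In mammalian cells that pool swells rapidly under inhibition, and washout sends labelling above vehicle. I don't know that fish cells do this, but if so, I'd declare the enzyme recovered while some was still blocked.

I'll therefore measure recovery in lysates, supplying excess cholesterol myself. Each well gets 75 µL of lysis buffer with 2.5% CHAPS and 1 M KCl. Then 10 µL goes into 100 µL of phosphatidylcholine-taurocholate micelles with 1.8 mM cholesterol, followed by labelled oleoyl-CoA. I'll start with ten minutes, checking temperature and linearity for the fish enzyme. Detergent and dilution leave K-604 inhibition detectable, but I need an unwashed dose series to establish that for our compound. One parallel oleate series should reveal any overshoot, and the curve I deliver will be micelle activity against time-matched vehicle.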